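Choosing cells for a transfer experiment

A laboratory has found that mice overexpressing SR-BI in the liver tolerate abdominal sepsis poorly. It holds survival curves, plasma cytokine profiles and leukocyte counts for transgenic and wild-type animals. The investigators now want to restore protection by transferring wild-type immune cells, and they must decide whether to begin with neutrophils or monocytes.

The customary approach is to transfer whichever population looks most abnormal, but this assumes that the deaths originate in immune cells. These mice may enter sepsis with almost no adrenal lipid, even if the glands scarcely express the transgene. A weak corticosterone response could then alter cytokines, leukocytes and survival together.

Before choosing cells, compare the genotypes for adrenal Oil Red O staining at rest and after 24 hours of sepsis, and for corticosterone during illness. Then repeat the survival experiment with each genotype divided between steroids and vehicle. Treatment consists of subcutaneous 6α-methylprednisolone (1.6 mg/kg) and fludrocortisone acetate (40 µg/kg) in saline with 3% dimethyl sulfoxide (20 mL/kg) directly after surgery, followed by four daily half doses.

Within each genotype, subtract vehicle survival from steroid survival. Comparing only the treated groups would let harm to wild-type mice pass for rescue. A transgenic benefit, backed by lipid and hormone deficits, means that any transfer experiment must control for adrenal function. Without a benefit, pursuing other mechanisms is better justified.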